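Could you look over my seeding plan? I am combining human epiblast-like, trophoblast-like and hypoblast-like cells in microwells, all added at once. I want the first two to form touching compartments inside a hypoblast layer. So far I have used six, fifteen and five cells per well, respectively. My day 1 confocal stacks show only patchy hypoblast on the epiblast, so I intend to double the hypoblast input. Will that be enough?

Hold off on doubling, because those patches may be a normal intermediate. In the mouse equivalent, endoderm binds embryonic cells more strongly than trophoblast does. Five endoderm cells leave room for trophoblast to attach, whereas ten can wrap the embryonic cluster and shut it out. Sorting largely ends within a day, so waiting seldom helps.

First, make doublets of each unlike pair and compare contact angles after an hour. Larger angles suggest stronger adhesion. If hypoblast–epiblast exceeds trophoblast–epiblast, hypoblast needs to be scarce during sorting.

Next, keep your six and fifteen fixed and try three, five, seven and ten hypoblast cells. Stain all three lineages on days 1 and 3. Score direct epiblast–trophoblast contact, and record whether the coat surrounds both compartments or the epiblast alone. Choose a dose that keeps the contact and covers both by day 3. Repeat if you change epiblast number or cell size.

The mouse evidence is thin and results differ between labs, so let this series decide whether the effect applies to your human lines.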